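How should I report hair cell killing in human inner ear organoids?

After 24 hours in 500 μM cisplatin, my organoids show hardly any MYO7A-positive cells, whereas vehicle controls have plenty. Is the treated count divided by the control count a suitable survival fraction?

That ratio could badly understate survival. In newborn mouse cochlear cultures, this treatment can leave hair cells standing but almost devoid of MYO7A staining, likely because translation is suppressed. Add phalloidin and DAPI, and calculate your fraction from bundles or cuticular plates overlying intact nuclei in comparable stretches of epithelium, whether or not they show MYO7A. Organoids may behave differently, so check by giving a parallel batch 24 hours without cisplatin. If the label returns while structural numbers stay level, your original ratio was counting faded cells as dead.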